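A speaker says a vowel, and software set to erase its natural wobble plays it back through headphones. I read today that roughly half the deviation can remain, probably owing to tracking and filtering errors. If the speaker keeps correcting herself, that hardly shows she does it without listening.

I also read that dried soil can harbor live Deinococcus after heavy irradiation. A few survivors could pass an early sterility test, multiply after watering, and swell counts of a deliberately added bacterium. In each case, something reduced is treated as something removed.

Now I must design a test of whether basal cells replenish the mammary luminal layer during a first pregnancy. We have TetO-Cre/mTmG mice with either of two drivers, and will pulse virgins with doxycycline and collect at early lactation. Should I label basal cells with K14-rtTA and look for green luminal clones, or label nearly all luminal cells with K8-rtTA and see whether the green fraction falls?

Both designs treat Cre as gone after the pulse, so any remnant could distort them. Drug withdrawal is my software setting, a stray recombined cell my soil survivor, and pregnancy the watering. With the first design, a handful of such cells could furnish the entire case for conversion. Unlike soil colonies, though, true and false clones can't be separated by genotype.

The choice rests on particular, rather thin evidence. K14-rtTA/TetO-Cre can label luminal cells during pregnancy without doxycycline, even with purely basal labeling beforehand, whereas K8-rtTA shows no detectable leak in a first pregnancy.

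I'll use K8, scoring ducts and alveoli separately, and if the fraction falls I'll check for expansion of luminal cells that escaped labeling. Any driver I run gets its own never-induced, fully transgenic mothers at matching stage and parity. Small K14 luminal clones would count as probable leak unless they exceeded that background.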